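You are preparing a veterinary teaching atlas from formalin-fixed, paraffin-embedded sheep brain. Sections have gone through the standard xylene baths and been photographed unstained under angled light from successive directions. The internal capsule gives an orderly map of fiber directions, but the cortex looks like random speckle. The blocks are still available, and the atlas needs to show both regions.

Cut new sections and scan them with the paraffin left in. Dewaxed tissue is nearly transparent, and its gray matter scatters too weakly to give reliable directions. White matter tolerates the loss, so an orderly internal capsule cannot validate the cortex. Nor does speckle show that cortical fibers are absent.

1. Mount 5 µm sections and dry them below the wax's melting point. Omit xylene, alcohols, stains and solvent-based mountants.
2. Clean the exposed glass and reset the exposure, because waxed tissue is much brighter.
3. Keeping that exposure, record a full circle in 10–15° steps with illumination at about 45°.
4. Divide each frame by the matching blurred, normalized diffuser frame. Average the angles of opposing peaks, modulo 180°, to obtain orientations.
5. Look for coherent cortical directions that repeat between adjacent sections, and only then stain for the atlas.

If a level cannot be recut, staining the old slide offers partial recovery. The benefit of wax has had little testing, so verify it in sheep by scanning one section before and after xylene.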